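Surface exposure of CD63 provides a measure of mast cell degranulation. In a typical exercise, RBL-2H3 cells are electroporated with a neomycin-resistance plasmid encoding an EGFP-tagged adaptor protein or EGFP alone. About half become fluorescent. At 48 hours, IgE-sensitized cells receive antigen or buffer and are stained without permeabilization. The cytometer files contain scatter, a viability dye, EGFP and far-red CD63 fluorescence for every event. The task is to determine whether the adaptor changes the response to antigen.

The first decision is whether untransfected cells can be separated from the signal. In a supernatant assay they cannot, and a culture that is half positive shows only about half the true effect. For such assays, 0.6 mg/ml G418 during the second day after electroporation can enrich resistant RBL-2H3 cells, at the cost of a smaller harvest.

Here, EGFP and CD63 are recorded together for each cell. The transfectants are already identified, so drug selection is unnecessary and standard gating answers the question.

1. Apply compensation from single-color controls. Exclude debris and doublets by scatter, and exclude dead cells with the viability dye.
2. Set the EGFP-positive boundary using cells electroporated without plasmid. Check that each sample contains enough positive events for a stable estimate.
3. Compare the adaptor and control samples over an overlapping range of EGFP brightness, keeping the same gates for buffer and antigen treatments.
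4. Within that range, record the median CD63 fluorescence. If the response divides cells into two populations, also record the percentage above a threshold set on unstimulated controls.
5. For each construct, subtract the buffer value from the antigen value. Inspect the buffer values separately, since a construct may alter resting surface CD63.
6. Confirm that the EGFP-only cells respond clearly to antigen. Examine the EGFP-negative cells in each tube as well, because a large difference between tubes in this population can point to uneven stimulation or staining.
7. Compare adaptor and control responses across independent electroporations, pairing samples prepared on the same day. Report the mean difference and its confidence interval, with each electroporation counted as one replicate.

The resulting estimate already describes expressing cells and needs no correction for transfection efficiency. An efficiency of one half simply means that about twice as many live cells must be acquired to obtain the desired number inside the gate.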